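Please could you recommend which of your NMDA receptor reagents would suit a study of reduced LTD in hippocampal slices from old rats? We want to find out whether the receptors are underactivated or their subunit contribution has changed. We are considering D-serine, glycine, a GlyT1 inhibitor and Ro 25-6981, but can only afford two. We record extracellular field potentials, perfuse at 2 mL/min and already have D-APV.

I'd choose D-serine and Ro 25-6981.

D-serine tests whether the co-agonist site is underoccupied. Apply 100 µM for 20 minutes before and throughout induction. Glycine is rapidly taken up and also activates inhibitory receptors, while a GlyT1 inhibitor is mainly useful for studying uptake itself.

Ro 25-6981 tests the GluN2B contribution. Use 0.5 to 1 µM, allowing at least 30 minutes because block is slow and activity dependent. It washes out poorly, so use separate slices.

Compare both drugs in young and old rats, measuring LTD and, ideally, NMDA field potentials isolated in low magnesium with an AMPA blocker. Confirm these with 50 µM D-APV. Greater D-serine enhancement in old slices suggests underactivation, whereas altered Ro sensitivity suggests changed subunit contribution.

LTD at 1 Hz can develop more slowly after slicing in old CA1, so the deficit may fade untreated. Check with time-matched drug and control slices at 3 to 5 and 5 to 7 hours after dissection.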